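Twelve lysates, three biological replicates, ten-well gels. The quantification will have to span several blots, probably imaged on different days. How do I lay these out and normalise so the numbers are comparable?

Run the same pooled reference lysate on every gel and express each sample relative to it. I am assuming twelve lysates in total, meaning four conditions in three replicates.

1. Make the pool from equal amounts of all the lysates, and freeze single-use aliquots, with enough for repeats.
2. Run a twofold dilution series first, roughly 2.5 to 40 µg, and choose a load where both target and total protein signals are linear.
3. Put one complete replicate on each of three gels, with a ladder, four samples and two reference lanes. Vary the sample order and avoid the outer wells, so that neither gel nor position tracks with condition.
4. Keep transfer, antibody and imaging conditions constant. Image a total protein stain before blocking, avoid saturation, and use fluorescence if available, as it varies less between days than ECL.
5. Divide each background-subtracted band by its lane's total protein, then by the mean of the same ratio for that blot's references. Disagreement between the references beyond about 20% suggests uneven loading or transfer.
6. Analyse log values with replicate as a blocking factor. Avoid setting every control to 1, which hides its variation.

If you meant twelve lysates per replicate, use six gels, each with six samples, two references and a ladder. Process each replicate's pair together, keeping your key comparisons on the same gel.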